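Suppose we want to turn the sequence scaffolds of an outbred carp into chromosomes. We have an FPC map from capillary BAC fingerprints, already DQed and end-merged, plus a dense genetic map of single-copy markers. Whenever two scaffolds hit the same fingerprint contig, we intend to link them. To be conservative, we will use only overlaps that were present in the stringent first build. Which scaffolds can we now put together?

Before linking anything, remember that every false join in those contigs can become a false join in your chromosomes. Keeping to the first build does not protect you. Unrelated regions can share many bands, perhaps through duplication, and so pass a severe cutoff. All the DQer does is tighten that cutoff. The join can survive, still carrying its questionable clones, the Qs.

So use them. For each contig, divide the Q count by the clone count. Start with those above about one fifth, ignoring tiny contigs with a lone Q, and add any with conflicting linkage groups.

Now test mapped markers on several clones from each part. If at least two clones belong to one chromosome and two more to another, break the contig, by hand if a stricter rebuild fails. If just one disagrees, fix or drop that clone. Link scaffolds once each piece maps to one region.

The Q fraction tells you where to look, and the anchors decide. It hasn't worked equally well for everyone, so compare your confirmation rate with that of randomly chosen low-Q contigs.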